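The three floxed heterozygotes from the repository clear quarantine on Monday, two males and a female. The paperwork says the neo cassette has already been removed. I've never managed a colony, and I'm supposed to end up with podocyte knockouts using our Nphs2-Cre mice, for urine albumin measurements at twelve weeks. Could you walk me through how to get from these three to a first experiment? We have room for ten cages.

Aim for Nphs2-Cre;fl/fl mice and Cre-negative fl/fl littermate controls. That takes two generations, so allow eight to nine months to your first albumin results.

1. On arrival, confirm the genotypes and neo removal using the repository's PCR protocols. Check the strain background and whether a Flp transgene still needs breeding out.
2. Set up two cages straight away. Pair one male with the floxed female, which should give one quarter fl/fl pups. Give the other male one or two Nphs2-Cre females, which gives one quarter Cre;fl/+ pups if Cre is hemizygous.
3. Expect births from three weeks onward. Ear-punch and genotype at about two weeks, then wean by sex at three. Keep the founders breeding, since your only floxed female is the bottleneck. If she hasn't delivered in six to eight weeks, swap males, with Cre-negative fl/+ offspring as your fallback breeders.
4. Check that fl/fl pups approach that quarter over several litters, since loxP sites can sometimes impair a gene without Cre, even with neo removed. Unless their kidneys are already known to be normal, compare a few with wild-type littermates for urine albumin and, in spare mice, histology and your target protein. If they are scarce or abnormal, talk to the repository before expanding.
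5. At seven to eight weeks old, cross Cre;fl/+ with fl/fl mice in three cages. One quarter of pups will be knockouts and one quarter controls. Keep Cre in only one parent, and include a deleted-allele PCR on ear DNA to catch germline recombination.
6. Retire the founders once these crosses produce, leaving seven cages for offspring. About 40 pups gives ten per genotype, or 80 for ten of each sex, so collect staggered cohorts and house the genotypes together. If knockouts stay healthy and fertile, crossing them with fl/fl mice makes every later pup usable.
7. Collect spot urine at a consistent time of day at four, eight and twelve weeks, since podocyte disease can start early. Freeze it at -80 °C, measure albumin by mouse-specific ELISA, normalize to creatinine and compare within sex. Save kidneys for histology and confirmation of podocyte deletion.

Before breeding knockouts, agree on weight loss and edema endpoints with your vet. Record every mouse's ID, parents, birth date and genotype from day one, and never combine adult males from different cages, because they fight.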